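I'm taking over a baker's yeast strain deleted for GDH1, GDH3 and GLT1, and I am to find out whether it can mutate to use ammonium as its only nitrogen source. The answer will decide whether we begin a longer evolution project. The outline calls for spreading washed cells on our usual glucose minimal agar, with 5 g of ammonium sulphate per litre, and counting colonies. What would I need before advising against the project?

I'd need more than bare plates of one recipe. In Bacillus subtilis missing glutamate synthase, normal ammonium gives no suppressors from 10⁷ cells, yet about fivefold more uncovers them, especially with urea. Yeast may differ, but raising the substrate is my best opening move. I'll add plates with 15 and 25 g of ammonium sulphate per litre, spread equal cell numbers, and check that the strain tolerates both levels when given glutamate. Colonies get restreaked without glutamate. I'll make my recommendation once those richer plates have been scored.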